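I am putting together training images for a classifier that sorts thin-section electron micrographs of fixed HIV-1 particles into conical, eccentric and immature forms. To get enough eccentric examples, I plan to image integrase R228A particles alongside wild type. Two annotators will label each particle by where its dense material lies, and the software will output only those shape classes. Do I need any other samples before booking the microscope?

Wild type and R228A are enough. R228A loses both RNA and INI1 binding, which would matter if you were blaming its malformed particles on one of those interactions. Your labels describe appearance, and an eccentric particle earns that label whatever produced it.

Fix, section and image both samples identically. Hide the genotype from your annotators and have them label particles individually, since each sample will contain a mixture of forms. Hold out whole preparations for validation, so that staining quirks cannot inflate accuracy. Go ahead and book the session with those two samples.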